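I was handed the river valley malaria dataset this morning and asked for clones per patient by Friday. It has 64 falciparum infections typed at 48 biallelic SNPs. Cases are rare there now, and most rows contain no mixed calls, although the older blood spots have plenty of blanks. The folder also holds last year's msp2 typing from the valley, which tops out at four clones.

My instinct is to give THE REAL McCOIL plenty of headroom, but that isn't harmless. Its categorical method can assign huge estimates to entirely homozygous samples, especially those with many blanks or minor-allele calls. I'll set maxCOI to 4, following the msp2 results, and keep M0 within it. That advice comes from simulations, so I'll also vary the cap and starting value and compare every patient, including the single-clone ones. Homozygous rows that jump are artifacts. I'll raise the cap if samples reaching it have enough heterozygosity to justify more clones.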